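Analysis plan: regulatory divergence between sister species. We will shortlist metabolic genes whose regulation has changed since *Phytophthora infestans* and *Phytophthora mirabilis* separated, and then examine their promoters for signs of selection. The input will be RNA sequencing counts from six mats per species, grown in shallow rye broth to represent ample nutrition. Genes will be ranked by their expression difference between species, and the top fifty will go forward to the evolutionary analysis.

Sample eligibility will be decided from spent broth before any gene is ranked. Both species use roughly half of this medium's free amino acids by the time they cover a fifth of the dish, and almost all by four fifths. Biomass still rises afterward, so visible growth cannot certify ample nutrition. Unequal depletion, or differing responses to it, could fill the shortlist with the wrong genes, and the promoter analysis would inherit that error.

All dishes will receive one broth batch at 3.1 μl per mm² and a single plug. Pilots will locate 20% coverage, expected at around two days for *Ph. infestans* and three for *Ph. mirabilis*. Since plug vigor shifts the timing, we will sample every dish at harvest, precipitate protein with sulfosalicylic acid, and quantify free amino acids on an analyzer alongside uninoculated broth.

Our acceptance window, a working choice in the absence of an established cutoff, is 40–70% remaining. We will confirm that the species have similar residual concentrations and report them with the shortlist. Cultures below the window will be replaced before sequencing.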